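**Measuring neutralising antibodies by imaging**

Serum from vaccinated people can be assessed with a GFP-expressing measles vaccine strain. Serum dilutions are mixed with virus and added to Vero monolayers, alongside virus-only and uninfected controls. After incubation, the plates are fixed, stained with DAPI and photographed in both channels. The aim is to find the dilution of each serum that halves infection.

Identify syncytia from the nuclear stain, independently of GFP. When a virus fuses and kills cells, dying syncytia can lose their fluorescence while staying attached. Scoring only green cells then undercounts infection, probably most in virus-only wells, and can make a serum appear weak.

Segment the nuclei without excluding large clumps, merge near neighbours, and retain clusters above a minimum size. Adjust the settings until they recover manually outlined syncytia and almost nothing in uninfected monolayers of equal density. Report syncytium count and area beside GFP area and total nuclei, all normalised to imaged area.

For titration, take the fraction of nuclei inside either a green region or a syncytium, counting each once. Percent neutralisation is 100 × (virus-only − serum) / (virus-only − uninfected), using control means from that plate.

The evidence for this fading comes from mouse hepatitis virus in L929 cells. Establish the timing for measles by following GFP, brightfield and a death marker, then fix at or just before peak fluorescence. Clustering adds little if dark syncytia are rare, and it cannot recover detached cells.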